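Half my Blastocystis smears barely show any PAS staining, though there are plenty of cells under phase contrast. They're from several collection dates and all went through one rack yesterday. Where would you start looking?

Lay the slides out by collection date, then by rack position if you know it. Good staining in the same rack largely clears the reagents, so my first bet is how each collection was fixed or stored.

If the pale ones are the oldest or were handled differently, look for delayed fixation, damp storage or time in water or aqueous fixative, all of which can cost carbohydrate while leaving cells visible. Next time, fix promptly in absolute methanol for five minutes and store with desiccant.

If they group by date despite identical handling, the difference may be real. Blastocystis carbohydrate varies with growth stage and form, so compare isolate, morphology and, for cultures, days since feeding. Strongly stained cells scattered among pale ones favor biology, while pale cells alongside equally pale yeast or debris suggest processing.

If weakness follows rack position or stops at a line, suspect low reagent levels or slides touching. Top up the baths and use alternate slots.

The quickest test is to stain spares from one good and one bad date beside a fresh smear and a liver control, with ten minutes in fresh 0.5% periodic acid and fifteen in Schiff's. If the bad date recovers, repeat the run. Otherwise, make fresh, identically fixed smears before calling it biological.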